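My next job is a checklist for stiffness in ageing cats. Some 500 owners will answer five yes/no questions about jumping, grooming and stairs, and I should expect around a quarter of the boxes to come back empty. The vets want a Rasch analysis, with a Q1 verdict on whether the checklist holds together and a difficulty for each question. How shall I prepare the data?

The usual shortcut is to give each empty box its rounded Rasch prediction, but with this many gaps Q1 would then reject a sound checklist most of the time, even if owners skip purely by chance. Rounding does most of the harm.

If the vets need a filled table, I can draw each yes with probability 1/(1 + exp(difficulty − stiffness)), which keeps false rejection near 5% but squeezes the difficulties together. So I'll fit just the recorded answers by marginal maximum likelihood, accept a modest excess of rejections, and report that fit's difficulties.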